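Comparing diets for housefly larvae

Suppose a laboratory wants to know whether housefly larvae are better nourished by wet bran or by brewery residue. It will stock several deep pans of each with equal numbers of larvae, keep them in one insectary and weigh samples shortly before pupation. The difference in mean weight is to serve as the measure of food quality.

Shared air does not guarantee equally warm food. In bulk black soldier fly rearing, diets can differ internally by over 20 °C partway through, then finish alike. Treat this as something to check in houseflies. Take daily centre and edge temperatures in three pans per diet, and chart them with larval weight. Finding small larvae in hot residue would not demonstrate heat injury, because fibre may both conserve heat and defy digestion. When diets differ in temperature more than replicate pans do, attribute growth to the food and its accompanying conditions jointly, and leave food quality unranked.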